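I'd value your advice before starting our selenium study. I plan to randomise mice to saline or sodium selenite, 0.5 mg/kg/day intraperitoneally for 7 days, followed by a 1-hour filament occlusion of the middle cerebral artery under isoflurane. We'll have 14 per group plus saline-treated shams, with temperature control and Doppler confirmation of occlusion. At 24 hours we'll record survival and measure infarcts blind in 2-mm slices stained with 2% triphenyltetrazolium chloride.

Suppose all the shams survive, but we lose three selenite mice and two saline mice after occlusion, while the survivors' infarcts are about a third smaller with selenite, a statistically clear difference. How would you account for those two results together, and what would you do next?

The natural reading is that selenite reduces infarct size, and that the deaths are the ordinary cost of an hour's filament occlusion. Three of 14 against two of 14 is well within chance, and the surviving shams point to the occlusion as the cause.

Could selenite only look protective because its worst-affected mice died before measurement? That would need a substantial imbalance, and you have one extra death. Imagine evening things up by dropping the largest of the 12 saline infarcts. Even if it were 50% above the group average, the mean would fall by only roughly 5%, far short of a third. The missing selenite infarcts would have to be implausibly larger than the missing saline ones to close the gap.

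So the protection at 24 hours holds, with no evidence of a survival difference in groups this small. I'd report every death by group, include an analysis ranking deaths as the worst outcome, and then test whether the benefit persists over several weeks and improves neurological function.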